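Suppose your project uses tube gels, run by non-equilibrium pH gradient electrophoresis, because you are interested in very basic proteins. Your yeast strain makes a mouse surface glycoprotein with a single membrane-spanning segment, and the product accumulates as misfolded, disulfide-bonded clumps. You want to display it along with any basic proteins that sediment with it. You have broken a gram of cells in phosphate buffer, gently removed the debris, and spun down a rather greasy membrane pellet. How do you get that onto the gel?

Dissolve that pellet directly in the complete reducing buffer, and if you rinse it first, leave detergent out of the rinse. You need half a milliliter of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix for an hour at room temperature, spin for 45 minutes at 16,000 × g and 20°C, and add your ampholytes to the liquid.

Why not get rid of the grease with Triton X-100? Your clumps are embedded in it. Take it away with Triton and they can gather into larger masses that this same buffer will no longer break up. They go to the bottom of the centrifuge tube, and no choice of gel can display a protein you never loaded. CHAPS is acceptable here, where it comes along with the denaturants and the indispensable DTT.

We suspect that bare transmembrane segments stick to each other, but the mechanism is unproven and the examples are few. So save whatever sediments, boil it in 4% SDS with DTT, and blot equal shares of sediment and liquid. The liquid's fraction of the combined signal is your recovery.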